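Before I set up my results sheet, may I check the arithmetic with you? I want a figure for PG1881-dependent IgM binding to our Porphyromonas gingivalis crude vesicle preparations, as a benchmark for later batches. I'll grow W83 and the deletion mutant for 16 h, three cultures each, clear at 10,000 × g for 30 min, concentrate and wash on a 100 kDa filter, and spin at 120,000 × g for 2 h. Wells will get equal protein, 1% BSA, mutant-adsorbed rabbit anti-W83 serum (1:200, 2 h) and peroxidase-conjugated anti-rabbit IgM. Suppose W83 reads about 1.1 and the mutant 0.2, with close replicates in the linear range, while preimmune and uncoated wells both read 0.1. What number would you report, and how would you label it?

Let's follow the material from flask to well. The clearing spin removes cells and some large vesicles. The filter loses small soluble proteins and whatever sticks to it, and ultracentrifugation collects vesicles along with other large particles. Both strains take that route, and loading equal protein largely removes differences in yield. We are measuring binding per amount of recovered protein.

Could aggregates in that pellet supply the signal? Generic sticky material should also appear in the mutant preparation and bind preimmune IgM. Yet the mutant is only 0.1 above background, and preimmune wells show nothing extra. To explain the gap, aggregates would have to be both specific to W83 and recognised by immune serum. Some might contain PG1881, but that is still PG1881-dependent binding to a crude preparation. It would matter only if we claimed that all the antigen sat on vesicles.

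Next we coat the wells and add serum. Adsorption has removed most antibodies to shared antigens, so the low mutant reading is what we intended. Could it instead reflect poor coating or gingipain damage to the antibody? We would need a severalfold difference between strains to account for this gap, and nothing here suggests one. Deletion might alter other cargo, but the word "dependent" covers that. Finally, the conjugate reports retained IgM within the linear range, so we can subtract.

We get 1.1 − 0.1 = 1.0 for W83 and 0.2 − 0.1 = 0.1 for the mutant, so we report 0.9 absorbance units, about 90% of the background-corrected W83 signal. We'd label it "PG1881-dependent IgM binding to crude vesicle preparations, W83 minus deletion mutant, equal protein, mutant-adsorbed serum at 1:200, three cultures per strain." Record the coating amount, wavelength, development time and serum lot, and keep reference aliquots to run beside later batches.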